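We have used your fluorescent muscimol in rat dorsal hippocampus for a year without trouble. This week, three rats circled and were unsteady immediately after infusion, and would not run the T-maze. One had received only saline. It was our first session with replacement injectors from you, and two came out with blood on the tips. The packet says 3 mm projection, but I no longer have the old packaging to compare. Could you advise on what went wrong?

My best bet is that the replacement injectors project further than your old ones and injured tissue below the target. The affected saline rat argues against muscimol, and 3 mm is long for dorsal hippocampus, where projections are usually 0.5 to 1.5 mm. The tips may have reached the thalamus.

Please stop using them and have your vet see all three rats today, urgently if they remain unsteady, become drowsy or have seizures.

These are the possibilities, likeliest first:

1. The projection is wrong for your guides. Seat a new injector fully in a spare guide from your implanted batch and measure the exposed tip with calipers. Compare it with an old injector, your original order, or the difference between guide and target depths in your surgical records.
2. The injectors were cut for a longer guide or mislabelled. A measured projection above 3 mm would show this, and they would need replacing.
3. The tips are bent or burred. If the length is right, inspect them under magnification and reject any that are rough or catch in the guide.

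If everything matches, check the pump rate and syringe diameter setting, since an excessive volume could also affect a saline rat.

Please keep the injectors and send us the lot number, guide length and measurements so we can check them against your earlier orders and identify the correct replacement. Measure those on arrival, then restart with one saline rat. Keeping a proven injector as a reference makes this quick.

Exclude this session, along with later data from these rats unless histology clears them. Look for tracks or bleeding below the hippocampus, and for misplaced fluorescence in the two given muscimol.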